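Light scattering is used to check whether tiny drug crystals keep their size in storage. It describes the plentiful small particles well. Meanwhile, a few can grow into long needles, probably at the expense of finer ones, and settle or go unsampled. The batch passes regardless. Whenever a measurement reflects the typical member, a dramatic change in a minority can slip by.

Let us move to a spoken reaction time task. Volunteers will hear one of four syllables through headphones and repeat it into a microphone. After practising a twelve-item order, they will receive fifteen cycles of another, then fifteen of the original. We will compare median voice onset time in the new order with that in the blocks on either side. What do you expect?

Ask yourselves which trials that median represents. If the switch hurts mainly at first, the opening cycles are our needles, outnumbered by a dozen milder ones. The physics doesn't carry over, but the risk of false reassurance does. I would expect a cost smaller than the initial disruption, perhaps small enough to suggest that listeners hardly learned the order.

With visual targets, gaze begins adapting within two or three cycles, and takes about as long to come back. That probably lowers the transfer value and raises the baseline. We need to check whether speech behaves likewise, and unlike the formulator, we need no second instrument.

Draw the curve of median correct onset time, cycle by cycle. If I'm right, it should jump and partly subside after the first switch, then take a few cycles to settle back to its trained level when the original order returns. Commit beforehand to two early transfer cycles, and subtract the end of practice for your initial cost. Measure adaptation from early to late transfer, allowing for ordinary drift, and give recovery a third score.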